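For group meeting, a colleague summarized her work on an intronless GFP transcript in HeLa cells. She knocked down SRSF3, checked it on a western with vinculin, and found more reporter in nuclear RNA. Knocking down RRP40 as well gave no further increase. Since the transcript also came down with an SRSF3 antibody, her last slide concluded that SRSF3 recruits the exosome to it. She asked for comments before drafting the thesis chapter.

The western should have included RBM7, ZCCHC8 and MTR4, and the conclusion should have raised their loss as an explanation. Together they form the exosome adaptor NEXT, which is itself depleted when SRSF3 is knocked down in HeLa. That could produce most or all of her increase. Binding does not exclude it, and the double knockdown would be nonadditive under either explanation.

The priority is to rerun all her lysates for those three proteins, SRSF3, RRP40 and vinculin, beside a control dilution series that reveals each antibody's detection limit. Co-depletion is known from HeLa westerns, with its magnitude and cause unresolved, so her own measurement matters. She should keep this panel if she knocks down NEXT subunits, which can lower one another and SRSF3.

The remaining work follows in order.

1. For any reduced partner, she should assess mRNA abundance and splicing. An unchanged message does not overrule a diminished band.

2. She should add independent SRSF3 siRNAs and compare SRSF1 and SRSF7 depletion. These establish specificity, although a specific effect can still be indirect.

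3. She should measure a known NEXT substrate, such as a promoter upstream transcript, in nuclear RNA, with RRP40 knockdown alone as the positive control. Its accumulation alongside GFP RNA would point toward broadly weakened decay.

4. She should replace missing partners and verify the entire complex by western. If added MTR4 leaves RBM7 and ZCCHC8 low, a persistently high reporter does not clear NEXT of responsibility.

5. She could disrupt the SRSF3 sites and time decay in undepleted cells, sampling nucleus and cytoplasm to account for altered export.

Recruitment remains plausible, since tagged SRSF3 associates with RBM7 and the exosome even after RNase treatment. At present, however, the chapter can say: "SRSF3 promotes turnover of this transcript, but reduced NEXT levels may contribute to or explain the knockdown effect."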